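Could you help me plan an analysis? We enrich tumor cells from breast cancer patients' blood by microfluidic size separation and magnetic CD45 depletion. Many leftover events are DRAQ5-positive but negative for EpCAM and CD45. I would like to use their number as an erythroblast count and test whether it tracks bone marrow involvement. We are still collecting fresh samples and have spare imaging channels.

Background from this enrichment can contain far more bare nuclei than erythroblasts, because nuclei sort with cells and escape antibody depletion. Your count would mix the two.

Add concanavalin A, titrated on intact cells and isolated nuclei, plus glycophorin A, CD16 and CD41. Score lectin-positive, lineage-negative events as bare nuclei, checking for absent cytoplasm. This panel can explain over 90% of background, though patients vary. Test marrow involvement against erythroblasts per milliliter, counting only nucleated events positive for glycophorin A alone. Describe your earlier counts as an unconfirmed mixture, probably led by bare nuclei.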